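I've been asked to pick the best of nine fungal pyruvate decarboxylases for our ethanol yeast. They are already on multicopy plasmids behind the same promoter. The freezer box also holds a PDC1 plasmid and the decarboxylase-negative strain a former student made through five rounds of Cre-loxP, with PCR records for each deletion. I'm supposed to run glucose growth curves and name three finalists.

Those curves will only rank enzymes if decarboxylase activity is what limits growth. Repeated Cre recycling can rearrange chromosomes, which the PCR records wouldn't exclude. A damaged host would hold every adequate enzyme to one rate, Pdc1 included, so matching my positive control would prove little.

I need the wild-type parent first. I'll grow it in the assay medium beside the host carrying empty vector or PDC1, fit µ from ln(OD) against time during exponential growth, and calculate µ(PDC1 rescue)/µ(parent). Around a third would worry me, especially if unrelated enzymes tie. There's no firm cutoff, because plasmid burden and expression also matter.

Since Cas9 editing is routine here, I'll start a replacement today in our production background. I'll remove PDC5 and PDC6, then PDC1 last, leaving THI3 intact. I'll maintain it on ethanol and glycerol and cure the guide plasmids.

If the old strain recovers well and separates the enzymes, I can use it. Otherwise I'll repeat the controls in the new one, test all nine there, and measure ethanol and by-products before naming finalists.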